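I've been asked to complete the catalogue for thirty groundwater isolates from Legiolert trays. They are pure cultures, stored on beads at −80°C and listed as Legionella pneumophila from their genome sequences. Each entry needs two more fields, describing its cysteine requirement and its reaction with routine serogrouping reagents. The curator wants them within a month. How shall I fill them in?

The obvious tools are cysteine-free agar and latex, both designed around the ordinary strain. When tests like that decide who belongs, atypical members get thrown out. In tray confirmation, some real L. pneumophila are lost just so, growing scantily without cysteine and missing both latex reagents. That is why the pattern calls for a presumptive record and mip qPCR or MALDI-MS.

For that loss to occur, though, the species name must hang on the result. Here the genomes have settled it, and nothing is being accepted or rejected. An unexpected reaction would simply be a correct catalogue entry.

I'll revive the isolates, streak each with and without cysteine, run serogroup 1 and 2–14 latex with the kit controls, and enter what I see.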